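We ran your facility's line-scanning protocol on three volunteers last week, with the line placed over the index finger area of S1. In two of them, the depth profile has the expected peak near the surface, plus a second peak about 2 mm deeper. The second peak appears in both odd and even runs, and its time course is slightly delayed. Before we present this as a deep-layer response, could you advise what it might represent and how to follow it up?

My best bet is a vein or a second cortical surface, so I wouldn't present it as a deep-layer response yet. S1 is only about 2 mm thick, which puts that peak near or beyond the white matter boundary. The delay fits venous drainage, and a vessel would reproduce across odd and even runs too.

I'd follow it up in this order:

1. Overlay the line's full width and slice thickness on each anatomical scan, marking the pial and white matter boundaries. Use the width measured on a phase-encoded image with saturation on, since standard slabs have soft edges and can leave a line far wider than their nominal gap. If it clips a fold or neighbouring bank in those two volunteers but not the third, you probably have your explanation.
2. Inspect the mean signal and individual runs. A dark dip with large percentage change and high variance suggests a vein, while a shifting profile suggests motion.
3. Acquire a susceptibility-weighted image at about 0.5 mm to locate veins, and check the phase-encoded image for leakage. Poorly suppressed activation outside the strip also projects onto the line.
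4. Rescan with the line perpendicular to flat cortex, avoiding visible vessels. If it's too wide, reduce the gap while enough centre signal remains, or use sharper custom bands. If the peak persists, try spin echo, which reduces large-vein contributions but needs more averaging.

A laminar interpretation becomes credible if the peak lies within the same grey matter ribbon and survives repositioning. Until then, call it "a reproducible, delayed second peak, possibly vascular".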